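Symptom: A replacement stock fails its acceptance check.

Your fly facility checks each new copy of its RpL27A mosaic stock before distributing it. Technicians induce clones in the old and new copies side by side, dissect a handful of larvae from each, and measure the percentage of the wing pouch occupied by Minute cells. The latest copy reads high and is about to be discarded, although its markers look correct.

Repeat the check with larvae of a single sex from both copies, heat-shocked together. Males carry markedly less Minute tissue in the pouch than females, so a handful rich in females can make a sound stock read high. This happens even with autosomal FLP, and a neutral-clone check will not reveal it. Judge coverage only against the same-sex reference. To confirm that competition still operates, separately compare the fraction of Minute cells dying at clone borders with that in clone centres. Border death does not detectably differ between the sexes.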